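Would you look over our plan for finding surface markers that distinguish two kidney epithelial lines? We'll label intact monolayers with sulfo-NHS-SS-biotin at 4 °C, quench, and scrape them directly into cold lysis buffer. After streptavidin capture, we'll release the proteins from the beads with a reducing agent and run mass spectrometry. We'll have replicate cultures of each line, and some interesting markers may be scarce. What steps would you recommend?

Your standard surface capture is the right design.

This reagent does need extra care when it is used to measure endocytosis. There, cells are warmed and then stripped with MesNa, and any surface biotin that survives is mistaken for internalized protein, especially when uptake is low. The amount left differs across labs, so for such an experiment you would measure it in never-warmed, stripped cells, subtract it, and mask with free streptavidin if it mattered.

Your cells go directly from cold labeling to lysis, and your reducing agent only releases protein from beads. Surface biotin is exactly what you want to collect. Covering it with free streptavidin would work against your capture.

Proceed as follows:

1. Grow both lines to comparable density and check that they are healthy, since damaged cells let the reagent label internal proteins.
2. Include unlabeled cultures of each line and carry them through every step. They reveal nonspecific binding and naturally biotinylated proteins.
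3. Wash away the medium with cold Mg/Ca-PBS, then label with freshly dissolved reagent in amine-free buffer under your usual conditions.
4. Quench unreacted reagent and wash, so that it cannot label internal proteins at lysis.
5. Lyse without reductant, which would otherwise cut off the tag before capture.
6. Load matched amounts of lysate onto streptavidin beads, wash thoroughly, and elute by reduction as planned.
7. Digest and analyze all samples alike. Keep proteins clearly enriched over the unlabeled controls, then compare the lines across replicates.

Treat scarce proteins cautiously if they sit near the unlabeled background, and confirm your best candidates by antibody staining of intact cells. Go ahead with the experiment without adding a strip, a stripped control or a mask.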